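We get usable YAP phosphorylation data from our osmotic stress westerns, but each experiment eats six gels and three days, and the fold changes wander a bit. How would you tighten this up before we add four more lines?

I'd move to two-color fluorescent blots, with rabbit phospho-YAP and mouse total YAP on one membrane. Taking the ratio within each lane removes loading and stripping variation, and 26-well midi gels should get you to about two gels in two days.

Run a dilution series once to find the linear range, then include an aliquot of pooled reference lysate on every gel. Keep each line's treated and untreated samples together.

The wandering often comes from the baseline, so standardize confluence, time since feeding and treatment timing. Lyse directly in hot SDS buffer, since an isotonic wash starts reversing the stress.

Without a fluorescence imager, try Phos-tag gels probed for total YAP, though you lose site specificity. Either way, validate on existing lysates before adding lines.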